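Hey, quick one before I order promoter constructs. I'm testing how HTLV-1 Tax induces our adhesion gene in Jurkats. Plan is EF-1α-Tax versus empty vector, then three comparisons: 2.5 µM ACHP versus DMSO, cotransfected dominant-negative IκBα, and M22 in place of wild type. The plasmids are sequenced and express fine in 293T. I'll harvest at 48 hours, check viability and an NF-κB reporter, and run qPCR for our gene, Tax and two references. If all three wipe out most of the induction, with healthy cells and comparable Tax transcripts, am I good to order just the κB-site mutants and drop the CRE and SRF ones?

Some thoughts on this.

Three different interventions pointing at NF-κB would normally convince me. ACHP could have other targets, but dominant-negative IκBα covers that, and M22 classically loses NF-κB activation while retaining CREB activity. Viability and the reporter address toxicity and failed inhibition.

For all three to mislead, they would need a shared side effect, and the obvious candidate is less Tax protein. Using EF-1α and measuring Tax transcripts makes a transcriptional explanation unlikely, but says nothing about translation or protein turnover. Tax is heavily modified and binds the IKK machinery that it activates, so its accumulation in T cells could plausibly depend on the NF-κB activity it generates, though labs' findings on this are mixed. In that case ACHP and IκBα would deplete Tax, while M22 would fail to sustain its own level. Good expression in 293T cells would not exclude this in Jurkats.

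What would I see then? The cells would be healthy, Tax RNA comparable and the NF-κB reporter low. The adhesion gene would lose induction even if Tax drove it through CRE or SRF. That is exactly the proposed success pattern. An adhesion gene may well be a true κB target, but I consider Tax depletion a serious enough risk that these results could not justify discarding the alternatives.

So I would hold off on narrowing the order until you have blotted Tax in the Jurkats at 48 hours across all conditions, using an antibody that recognises M22 too. If protein levels are comparable and induction still disappears, go ahead with just the κB mutants. If Tax protein drops, keep the CRE and SRF mutants in the order.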